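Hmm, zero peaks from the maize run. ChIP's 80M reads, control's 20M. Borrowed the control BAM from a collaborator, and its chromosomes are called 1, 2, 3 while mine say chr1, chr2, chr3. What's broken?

The chromosome names are almost certainly the problem. MACS2 only calls peaks on chromosomes present in both files, and it treats 1 and chr1 as unrelated. The fourfold difference in depth wouldn't normally give you zero peaks.

Before renaming anything, run samtools view -H on both BAMs and compare chromosome lengths, because different names can also mean different B73 assemblies.

- If the lengths match, rename the control's chromosomes with the commands below, which keep the header order intact.
- If they differ, realign the control to your reference. Ask for the FASTQs, or recover the reads with samtools fastq, running samtools collate first if they're paired. Renaming alone would give you plausible but wrong peaks.

```
samtools view -H control.bam | sed -E 's/SN:([0-9]+)\t/SN:chr\1\t/' > header.sam
samtools reheader header.sam control.bam > control.chr.bam
samtools index control.chr.bam
samtools idxstats control.chr.bam | head
```

That uses GNU sed and should show chr1 through chr10 with reads on each. Scaffolds and organelles may still have different names, so match those separately or drop them from both files.

When you rerun, use -f BAMPE if both libraries are paired-end, and set -g for maize, since the default is human. About 2.1e9 is the whole assembly, and the effective size is smaller if you keep only uniquely mapping reads.

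If you still get nothing, run the ChIP without a control and look at a known target in IGV. Clear peaks there point to the control, while a flat track points to the IP. If the log complains about building the model with single-end reads, add --nomodel --extsize 200, or your measured fragment length.

Also ask your collaborator which genotype and tissue the control came from. Maize lines differ enough in copy number that a control from another line can create or hide peaks, in which case it's worth sequencing your own input.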